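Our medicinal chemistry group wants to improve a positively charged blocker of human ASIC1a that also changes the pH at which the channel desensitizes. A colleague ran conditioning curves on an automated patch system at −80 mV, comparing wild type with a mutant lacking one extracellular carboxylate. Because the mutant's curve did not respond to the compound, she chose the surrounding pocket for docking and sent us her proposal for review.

The pocket is a candidate, but the mutant does not establish it. Removing a carboxylate can change desensitization so much that a normally bound drug no longer shifts it. She should first overlay the drug-free mutant and wild-type curves.

Amiloride on ASIC3 shows why this matters. Extracellular mutations remove its steady-state shift but also move the baseline. In wild type, the shift is almost lost at positive voltage, where pore block weakens, while effects on decay and activation remain. One drug's gating effects can therefore have different origins.

Before docking, she should record wild-type curves with and without compound at −80 and +50 mV, keeping calcium and internal solution identical. She should fit each to 1/[1 + 10^(n(pH50 − pH))] with n free and compare the midpoint shifts. Block, decay and activation each need their own voltage comparison.

A shift that fades with block would make the pore a serious candidate, whereas an unchanged shift would favor a site outside the membrane field. Neither proves a site, and the ASIC3 pattern may not hold for her compound.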